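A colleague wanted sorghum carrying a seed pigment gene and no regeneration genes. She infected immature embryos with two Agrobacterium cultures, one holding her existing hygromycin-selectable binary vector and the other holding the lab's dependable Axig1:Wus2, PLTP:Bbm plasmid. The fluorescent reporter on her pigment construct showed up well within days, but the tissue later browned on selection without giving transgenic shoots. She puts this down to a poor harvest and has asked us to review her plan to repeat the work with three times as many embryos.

She should change the morphogene vector before dissecting more embryos. The weak, auxin-inducible Axig1 promoter is adequate when the cell making WUS protein is the one that regenerates. Her desired plants must come from neighbouring cells that received only the pigment construct, and stimulating those takes much more WUS. Her fluorescence demonstrates delivery alone, so a larger batch could fail in the same way.

She needs the strong maize PLTP promoter driving both Wus2 and Bbm. Having it on Bbm alone appears insufficient. The repeat should run as follows.

1. Carry each vector in thymidine-auxotrophic LBA4404 with an accessory virulence plasmid. Suspend each culture to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet.
2. Mix nine parts pigment culture with one part morphogene culture, and infect 1.5–2 mm embryos for five minutes. Include each culture alone as a control.
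3. Co-cultivate for seven days in darkness at 24°C, then rest for seven days.
4. Mature on 20 mg/L hygromycin until shoots form, and root without selection.
5. Test by PCR for the pigment gene, marker and morphogenes. Discard escapes, which may be a fifth of regenerants, and morphogene carriers, which may be a third to a half of trait-positive plants.
6. Separate plants from the same embryo into events by adaptor-ligation PCR of T-DNA junctions, with a wild-type control for background bands. Counting plants can overstate events more than twofold.

To size the repeat, she should divide the events needed by 0.10, double the answer for safety, and revise it after the first batches. Her gene or genotype may yield less.

The promoter is the likely cause, although direct evidence is thin. She can check by splitting one harvest between the old and new vectors under identical selection, which also removes harvest quality as an explanation for any difference.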